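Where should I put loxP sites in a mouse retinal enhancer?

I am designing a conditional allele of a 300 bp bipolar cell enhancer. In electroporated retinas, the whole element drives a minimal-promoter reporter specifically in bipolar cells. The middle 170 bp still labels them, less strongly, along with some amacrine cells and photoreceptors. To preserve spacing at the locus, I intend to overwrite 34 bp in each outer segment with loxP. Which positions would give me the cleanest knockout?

Put both sites outside the whole 300 bp element, with some margin. Your allele has to work normally before Cre acts, and your data do not show that the outer segments can be overwritten.

You tested deletion, but you are planning substitution. These produce different junctions and spacing, and a core that is active alone can be silent between replaced flanks. Your core's weaker, broader expression already suggests that it is regulated differently from the whole enhancer. You could end up with a mouse that lacks enhancer activity even without Cre.

If the sites must go inside, first build full-length reporters with the exact left, right and double loxP replacements. Compare them with matching deletions and the intact element, scoring bipolar cells and other cell types separately. Use several independent retinas and a co-electroporated marker so that darkness is interpretable. If a replacement silences the reporter, try a second, unrelated replacement and intermediate native truncations before blaming loxP itself.

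Reporters may not predict the endogenous locus, so also check the gene's expression in floxed animals lacking Cre.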